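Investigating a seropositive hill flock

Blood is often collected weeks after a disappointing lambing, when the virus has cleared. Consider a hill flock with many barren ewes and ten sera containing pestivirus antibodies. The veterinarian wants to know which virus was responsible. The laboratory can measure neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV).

Represent CSFV from the outset with genotype 1 and preferably two genotype 2 strains, adding the CSFV-related ovine pestivirus if obtainable. Antibodies to that virus can neutralize genotype 2 strongly but genotype 1 more weakly than BDV, so genotype 1 alone invites misdiagnosis as border disease. Compare each species' highest endpoint titer. If genotype 2 consistently exceeds BDV and BVDV at least fourfold, suspect the ovine virus and have the veterinary authority exclude CSFV. Because evidence remains limited, seek confirmation by sequencing RNA from later fetuses or placentas.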